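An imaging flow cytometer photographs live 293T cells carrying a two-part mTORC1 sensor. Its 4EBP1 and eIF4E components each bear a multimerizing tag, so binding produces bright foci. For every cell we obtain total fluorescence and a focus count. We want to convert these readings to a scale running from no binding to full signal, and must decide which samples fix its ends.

Fix the upper end with 4EBP1 whose serines and threonines have all become alanines. The reason follows from how foci arise.

Phosphorylation weakens binding to eIF4E, and multivalency can turn modest affinity changes into visible differences in clustering. Let F be the fraction of positive cells at a given expression level. Write F = f(m, r), where m is phosphorylation at T37, T46, S65 and T70, and r is mTORC1-dependent phosphorylation elsewhere. Raising either lowers F.

Alanines at the four major sites (4A) give f(0, r) in fed cells. Inhibition moves this toward the larger f(0, 0). Thus 4A still gains foci, understates the maximum and, as a counter-screen, rejects real inhibitors. Because the sites behind r are unmapped, we remove every candidate. Changing the RAIP docking motif, residues 13–16, to alanines also produces constitutive foci, with less supporting characterization.

The lower end requires loss of binding, so use Y54A/L59A. Aspartates at the major sites leave some regulation at high expression. The scale is then:

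S = (F_sample − F_off) / (F_on − F_off).

Each assumption needs a check.

1. Mutation must not itself drive assembly. Replace only the other serines and threonines, and expect wild-type behavior.
2. Expression must match. Titrate an inducible promoter and calculate S within fluorescence gates.
3. F must exceed background. Start with a cutoff of more than ten foci, and collect about 50 cells in each of three replicates.
4. F_on must be equally high under vehicle and Torin1. Treat all constructs, starting at 50 nM for 12 hours. Since 293T cells are relatively insensitive, adjust until wild type reaches roughly 70–90%.
5. Changes must reflect mTORC1. Phosphatases contribute too, so blot endogenous phospho-S6K and phospho-4EBP1. Slow reversal alone does not establish an artifact.

The term r is inferred from mutants of one cytosolic design, and experience elsewhere is mixed. Test its importance by measuring 4A with and without Torin1 on your cytometer.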